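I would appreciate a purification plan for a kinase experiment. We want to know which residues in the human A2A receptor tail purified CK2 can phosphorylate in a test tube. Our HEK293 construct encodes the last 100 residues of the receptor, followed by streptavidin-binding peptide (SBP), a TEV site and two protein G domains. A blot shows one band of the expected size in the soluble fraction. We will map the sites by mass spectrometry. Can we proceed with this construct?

Yes, use it as it stands. Cassette position matters when intact A2A must respond to agonist. There, a C-terminal protein G/SBP fusion reduces potency for cAMP, probably by disturbing Gs coupling, and the tag belongs on the N-terminus. You are expressing only a soluble piece of the tail. It has no ligand pocket or transmembrane core, so there is no coupling to lose and no reason to reclone or run cAMP curves.

1. Lyse the cells in the cold with protease inhibitors and clarify. Treat untransfected cells identically.
2. Bind the supernatant to IgG resin, wash, and cleave with TEV.
3. Collect the released fragment on streptavidin. Treat it with phosphatase to remove phosphate added in the cells, wash thoroughly, and elute with biotin.
4. Incubate with CK2 and magnesium ATP, including a reaction without kinase.
5. Digest both samples and identify the kinase-dependent sites, excluding any in SBP or the linker.

Report these as sites that CK2 can modify on the isolated tail in vitro.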